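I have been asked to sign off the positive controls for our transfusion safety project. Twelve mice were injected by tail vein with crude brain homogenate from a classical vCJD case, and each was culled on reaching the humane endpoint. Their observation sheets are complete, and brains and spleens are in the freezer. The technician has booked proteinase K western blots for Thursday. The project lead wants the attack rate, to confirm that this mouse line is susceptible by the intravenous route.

Will blots be enough? They can fall short when the injected material is a blood product from a vCJD or BSE donor, plasma in particular. Those recipients may have prion protein deposits that show only in stained spinal cord, or may be ill with no abnormal protein detectable at all. For such a group I would want cord sections from everyone, including the survivors.

These twelve share the route, but what they received was crude brain from a classical case. That material is expected to produce the classical disease, with protease-resistant protein in the brain, and ordinary brain testing is adequate for it. I see no reason to add a spinal survey.

Thursday's booking stands. We will digest the samples, run known positive and uninfected tissue alongside them, and look for the characteristic resistant bands. I will divide the number of positive mice by the number tested, attach an exact binomial confidence interval, and list the incubation periods. That will answer the question about susceptibility.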